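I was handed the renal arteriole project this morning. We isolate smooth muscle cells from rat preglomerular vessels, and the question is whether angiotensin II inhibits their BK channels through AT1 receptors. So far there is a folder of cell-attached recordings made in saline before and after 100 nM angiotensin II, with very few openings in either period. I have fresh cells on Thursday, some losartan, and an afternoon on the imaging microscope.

Those files cannot settle it. I can hardly measure a drop from almost nothing, and angiotensin raises calcium, which pushes BK activity upward. Chelation is tempting, but the inhibitory pathway involves phospholipase A2, whose cytosolic form needs calcium. I might erase the response, though that is only an inference.

So I need calcium already high and steady. With 1.8 mM calcium in the bath and the pipette at 0 mV, I'll apply 1 µM ionomycin, expecting roughly tenfold more activity. Once successive segments match, I'll add 100 nM angiotensin without withdrawing the ionophore. I'll allow five minutes per period, and more if openings remain scarce.

My readout is NPo, the mean number of channels open, and inhibition is 1 − NPo(both drugs)/NPo(ionomycin alone).

Imaging must show that angiotensin raises calcium no further. Vehicle cells will reveal rundown, and opening amplitude will flag voltage shifts. Separate cells get 1 µM losartan before angiotensin, each judged against its own losartan-plus-ionomycin plateau. Even a clear result won't tell me how large the inhibition is at physiological calcium.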